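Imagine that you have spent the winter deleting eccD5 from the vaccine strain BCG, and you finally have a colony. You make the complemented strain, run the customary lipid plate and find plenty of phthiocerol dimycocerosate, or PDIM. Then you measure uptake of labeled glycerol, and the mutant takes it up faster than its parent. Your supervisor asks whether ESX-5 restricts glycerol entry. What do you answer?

First ask why that colony lived. ESX-5 is normally essential, but cells with leaky outer membranes can manage without it, so you may have selected one. Your lipid plate cannot settle this, because cells can leak while making PDIM. The evidence for that is thin, and extending it to BCG is an extrapolation, so measure your own strains.

Pour soft agar lawns of parent, mutant and complemented mutant on 7H10, at least in triplicate. Give each a disc of 200 micrograms of ampicillin with 25 of clavulanic acid to disable the beta-lactamase. Those are M. marinum doses, so confirm that they distinguish your parent from a known leaky strain. The drugs work in the periplasm, so easier entry means more clearing. Compare areas, pi times radius squared, against your replicate scatter.

Now watch the complemented strain. If it secretes PE_PGRS proteins again yet stays hypersensitive like the mutant, you probably have a second defect. Only what complementation reverses belongs to eccD5, and only in that background.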